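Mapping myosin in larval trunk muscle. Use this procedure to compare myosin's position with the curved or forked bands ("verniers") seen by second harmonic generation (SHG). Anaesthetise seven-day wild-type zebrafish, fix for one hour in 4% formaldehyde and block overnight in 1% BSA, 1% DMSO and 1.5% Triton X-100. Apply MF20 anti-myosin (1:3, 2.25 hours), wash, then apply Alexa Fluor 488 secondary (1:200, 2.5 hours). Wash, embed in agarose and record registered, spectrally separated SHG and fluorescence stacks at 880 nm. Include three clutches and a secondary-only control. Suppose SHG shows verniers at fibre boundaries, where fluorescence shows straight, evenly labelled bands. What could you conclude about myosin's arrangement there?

Your two channels follow the same myosin by different routes. Fixation retains the thick filaments, Triton removes membranes and soluble protein, and the antibodies mark whatever myosin they can reach. Poor penetration could leave a curved population unlabelled, but that should produce gaps or fading, and you see even labelling at the very sites in question.

Could labelling itself create the verniers? It would have to displace crosslinked filaments by a sizeable fraction of a roughly 2 µm sarcomere, and the attached fluorophores would then bend with them. Antibody binding might modestly change SHG brightness, but it is an unlikely source of forks, which also appear in unstained muscle. Your secondary-only larvae will check this.

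The routes diverge when light is emitted. Fluorescence intensities simply add, whereas SHG fields add with their phases. Where the focus straddles two fibres with offset sarcomeres, interference can draw curved or forked connections between straight bands. Both channels share the excitation focus, so poorer fluorescence resolution is unlikely to hide such forks.

You can reasonably conclude that myosin forms straight bands there, at optical resolution, and that the verniers most likely arise from SHG interference between neighbouring, out-of-register fibres.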